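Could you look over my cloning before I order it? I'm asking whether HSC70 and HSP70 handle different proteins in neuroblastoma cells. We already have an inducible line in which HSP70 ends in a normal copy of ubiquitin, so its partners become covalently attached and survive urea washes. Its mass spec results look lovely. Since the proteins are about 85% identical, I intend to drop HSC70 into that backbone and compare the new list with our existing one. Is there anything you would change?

Yes, change ubiquitin's lysine 48 to arginine (K48R) before ordering. With your current backbone, expect almost no HSC70 hits where there could be a thousand or so. Success with HSP70 offers no reassurance, despite their similarity. Chains growing from that lysine probably send HSC70 and its catch to the proteasome, although nobody should treat that mechanism as proven.

Remake HSP70 with K48R too, and rerun both together, so that ubiquitin differences cannot pass for client preferences. The evidence comes from one cell line, so confirm that yours yields HOP, HIP and HSP90.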